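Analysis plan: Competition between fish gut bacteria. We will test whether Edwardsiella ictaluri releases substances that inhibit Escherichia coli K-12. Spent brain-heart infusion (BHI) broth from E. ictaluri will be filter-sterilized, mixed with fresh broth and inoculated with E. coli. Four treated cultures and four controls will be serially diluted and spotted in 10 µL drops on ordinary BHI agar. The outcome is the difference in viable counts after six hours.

Count separate colonies on the ordinary BHI plates as planned, and calculate CFU/mL as the mean per spot times the dilution factor, divided by 0.01 mL. Report the difference in mean log10 counts with a confidence interval, treating cultures as replicates.

Agar with 100 U/mL bovine liver catalase is called for when E. ictaluri itself must form colonies, since it can grow as patches on plain BHI. Here filtration removes that species. Only E. coli reaches the plates, and it normally forms discrete colonies on this medium, so no supplement is planned.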